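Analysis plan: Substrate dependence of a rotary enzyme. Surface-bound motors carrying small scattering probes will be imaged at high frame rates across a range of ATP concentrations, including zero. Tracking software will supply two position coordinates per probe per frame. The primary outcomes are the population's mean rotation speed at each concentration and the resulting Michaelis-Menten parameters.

Such tracks arise from circular motion overlaid with thermal motion and localization error, so many true rotors appear as filled clouds. Selecting visible circles can depress Vmax without disturbing Km or fit quality, and angle tracking undercounts turns in clouds. Both inclusion and speed will therefore be spectral.

After excluding pairs and tracking jumps, we will compute forward (F) and reverse (R) power from x + iy. The score, sum(F − R)/sum(F + R), will span the lesser of 10 Hz or 5% of typical speed to half the frame rate. Speed will be the center of a Gaussian fitted to F − R over the longest interval exceeding one-third of the probe's maximum speed.

Inclusion will require scores of at least 0.15 overall and 0.2 in that interval, and a Gaussian accounting for at least 80% of the difference area. Limits will be tightened until zero-ATP probes rarely pass. Mean speeds will enter the kinetic fit.

Because the bias is poorly quantified across instruments, we will compare estimators on clean circles, then compare spectral speeds between circles and other rotors.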